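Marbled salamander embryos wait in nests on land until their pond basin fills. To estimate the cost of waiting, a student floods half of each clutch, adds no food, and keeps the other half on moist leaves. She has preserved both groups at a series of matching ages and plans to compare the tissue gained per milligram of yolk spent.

Only the flooded animals can swallow anything from the water. Their measured gain is yolk-built tissue Y plus ingested contribution I, so dividing by yolk loss L gives Y/L + I/L. This equals yolk efficiency only when I is zero, which weighing cannot establish. Unfed frog larvae can fill their guts and produce feces within two days while nestbound siblings stay yolk-filled, though salamanders may differ. She should therefore dissect both groups, score yolk, foreign contents and feces separately, and compare efficiencies only before ingestion begins. Later differences could reflect either source.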